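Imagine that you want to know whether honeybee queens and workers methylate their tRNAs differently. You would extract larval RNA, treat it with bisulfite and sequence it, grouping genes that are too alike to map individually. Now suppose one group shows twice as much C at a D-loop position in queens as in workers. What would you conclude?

Before you say "more methylation", ask what base those molecules started with. Look it up for every expressed gene in the group. If all have C, score the site normally. If some have U, your difference could reflect methylation, a changed mix of transcripts, or uridines being read as C. That last possibility is the leading suspect at position 20 of zebrafish Met-CAT in TGIRT libraries. It has not been shown in bees, but it is cheap to guard against.

So make no call yet, and resist dividing by the share of C transcripts, because you would scale up any misreads too. For each caste, sequence untreated, AlkB-only and AlkB-plus-bisulfite portions. Try to identify members by differences that outlast conversion, never by the site itself or any C/T difference. Then count who contributes the Cs.

If U members give C without bisulfite, and only they do afterwards, you report an artefact. If you cannot separate the members, you report unresolved retention. And if C members keep C while their neighbours convert, you check for leftover m3C, validate independently, and then compare queens with workers.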